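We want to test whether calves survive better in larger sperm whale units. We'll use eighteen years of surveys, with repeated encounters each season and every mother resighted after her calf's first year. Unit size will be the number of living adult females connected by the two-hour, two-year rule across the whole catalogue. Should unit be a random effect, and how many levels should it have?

**Best answer:** Mistaking an emigrating family for a dead calf is the familiar worry, but resighting every mother largely deals with that.

Your number of levels rests on something less secure, which is a grouping that lets late connections apply to the entire record. Any rule that only accumulates ties can make a recent union appear to have existed all along.

Imagine two small units that gradually join. Calves born beforehand would be credited with all the females of both, including potential babysitters who were elsewhere. You would overstate their unit size, lose a level, and possibly blur a real benefit of company. Often-separated matrilines pose a similar problem. Neither need hang on one bridging link, so pruning those won't settle it.

Yes, use a random effect, but first inspect each provisional unit year by year. Calculate half-weight indices from daily records, flag modularity above about 0.3, and tally the subsets' days together and apart. When separation turns into sustained, near-constant company, give each original unit its own level and record the merger date, counting females jointly only afterwards. When association just fluctuates, use one level and label its modules. Since no validated threshold distinguishes the two, fit the model with the subsets combined and separated.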